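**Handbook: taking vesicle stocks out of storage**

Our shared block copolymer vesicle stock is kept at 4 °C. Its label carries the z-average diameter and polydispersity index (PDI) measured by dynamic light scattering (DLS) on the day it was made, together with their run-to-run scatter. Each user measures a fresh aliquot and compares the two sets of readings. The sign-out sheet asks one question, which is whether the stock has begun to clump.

PDI misleads when it is used to declare vesicles narrowly distributed or to rank similar formulations by width. Those claims need electron microscopy and a radius spread fitted from X-ray scattering. The sheet asks only about clumping in a single stock, which DLS detects well, so the routine comparison is sufficient.

1. Invert the stock gently before sampling, because settled clumps would otherwise be missed.
2. Dilute with filtered buffer to the original measurement concentration. Leave the aliquot itself unfiltered, since filtering would remove what you are looking for.
3. Use the original temperature and instrument settings so that any difference belongs to the sample.
4. Record three runs, because a change must be judged against measurement precision.
5. Compare the z-average and PDI with the label. Aggregates scatter strongly, so a rise clearly beyond the usual scatter is a warning. Confirm it on a second aliquot to rule out dust.
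6. If both values are steady, enter them with "no aggregation detected" and use the stock. That answers the question, and no further measurement is needed.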